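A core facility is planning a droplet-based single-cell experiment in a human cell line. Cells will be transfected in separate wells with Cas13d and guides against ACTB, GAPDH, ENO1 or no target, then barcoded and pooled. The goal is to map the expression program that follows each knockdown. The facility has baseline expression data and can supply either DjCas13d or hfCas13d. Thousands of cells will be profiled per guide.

**1. What is the usual first move, and why does it fail?**

Most people would pick the strongest knockdown that leaves RNA intact. However, these abundant targets activate many Cas13d molecules, which also cleave bystander transcripts. DjCas13d can thereby shift hundreds of genes despite normal rRNA, creating a false expression program. Non-targeting cells contain inactive enzyme, so profiling thousands of cells only makes the artifact more convincing.

**2. How should the enzyme be selected?**

Rank the targets in the baseline data, treating the top 5% as risky without assuming everything lower is safe. These three call for hfCas13d, which generally achieves comparable depletion with much less disturbance. Replace weak guides before reconsidering the enzyme.

**3. How can the facility test that choice?**

The evidence is limited and inconsistent across labs, so a local check matters. Before loading droplets, measure an untargeted fluorescent reporter 24 to 48 hours after transfection. For each enzyme, a targeting to non-targeting signal ratio repeatedly below one suggests collateral activity, while a normal ratio is no guarantee. Afterwards, look for reduced reporter or Cas13d counts in targeted cells, and verify key programs without Cas13.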